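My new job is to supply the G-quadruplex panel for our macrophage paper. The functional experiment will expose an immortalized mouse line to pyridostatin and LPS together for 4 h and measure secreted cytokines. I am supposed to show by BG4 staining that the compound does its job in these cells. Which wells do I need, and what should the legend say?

My instinct is to stain LPS wells with and without ligand, but that could make a working compound look dead. In at least one line of this kind, adding both agents together leaves BG4 at baseline even while secretion of many cytokines nearly stops. Pyridostatin by itself raises the signal.

My essential pair is therefore 25 µM pyridostatin versus matched vehicle, for 4 h, in resting cells. I will put LPS alone and the combination beside them to learn how our line behaves, and repeat everything in three independent experiments. I also need viability in the combination, since LPS can make an otherwise tolerated dose toxic.

If ligand alone does nothing, I have a compound, dose or staining problem to solve. If it raises BG4 with LPS too, I can report that directly. If only resting cells respond, my legend must say so, show the flat combination, and avoid blaming G-quadruplexes for the cytokine loss.

I will plate all four conditions and build the panel around the resting pair.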